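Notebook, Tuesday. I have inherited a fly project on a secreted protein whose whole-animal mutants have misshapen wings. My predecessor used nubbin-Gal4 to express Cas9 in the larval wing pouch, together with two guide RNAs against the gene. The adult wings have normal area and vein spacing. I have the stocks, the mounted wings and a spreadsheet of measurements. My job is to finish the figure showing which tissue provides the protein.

The natural first move is to cross the pouch off and try the fat body. But I have no evidence that the pouch lost the gene. As with Cre in mice, a standard driver can switch on early and still leave working alleles. Here they could be uncut or repaired in frame, and cells carrying them could secrete enough for their neighbors.

I will sequence the target region from sorted larval pouch cells during wing growth, allowing for deletions between the guides, and estimate the disabled fraction, p. Null cells lie between max(0, 2p − 1) and p, so even 90% leaves 10–20% of cells functional. A fluorescent marker of Gal4 activity cannot tell me this.

I will also repeat with rotund-Gal4, including Cas9-only controls, and count affected wings. A later start would not prevent it from exposing a defect. Evidence on how often switching drivers helps is mixed, so I will measure editing with both.

For now, my legend will report normal adult wings in this genotype and state that a pouch requirement remains open.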